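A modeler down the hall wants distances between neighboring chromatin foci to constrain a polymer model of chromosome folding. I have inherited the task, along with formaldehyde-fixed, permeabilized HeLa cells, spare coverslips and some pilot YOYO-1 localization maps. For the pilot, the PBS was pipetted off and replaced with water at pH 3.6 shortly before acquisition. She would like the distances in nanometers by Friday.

Those pilot distances would probably make her model too compact. Despite fixation and low salt, sudden acid exposure shrinks nuclei by roughly 40% in volume, although that estimate rests on one cell line. Stretching the coordinates would not reliably restore local folding. I will stain the spares and seal them in freshly mixed PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%). Reaching about pH 3.7 over three to five hours distorts far less and improves localization. She gets those distances once before-and-after confocal stacks support preservation.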